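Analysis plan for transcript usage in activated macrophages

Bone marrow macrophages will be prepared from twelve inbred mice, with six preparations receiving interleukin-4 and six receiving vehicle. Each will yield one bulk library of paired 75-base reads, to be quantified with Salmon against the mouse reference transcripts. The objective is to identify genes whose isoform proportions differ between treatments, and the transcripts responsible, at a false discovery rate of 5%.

The customary first choice would be DRIMSeq or DEXSeq on raw estimated counts. Both give too many false discoveries in simulated mouse data, so neither will serve as the primary analysis.

Because reads matching several isoforms inflate count variance, we will draw 100 Gibbs resamples per library and divide each transcript's counts by the overdispersion from catchSalmon. Filtering and normalization will follow. Genes and transcripts will be tested with glmQLFit and diffSplice (edgeR 4.6.0 and limma 3.64.0, or newer). This pipeline leads on ranking and controls error in simulation, although division's separate contribution has not been established.

Secondary analyses will have tool-specific inputs. DEXSeq will receive divided counts, which control its false discovery rate for genes only. satuRn will receive raw estimates, since division worsens its rankings. DRIMSeq gains little and is excluded.

As laboratories report mixed results, we will first simulate several read datasets containing known switches and unchanged genes, matched to our annotation, variability and replication. Each tool will be run on both inputs. Options with excessive false discovery rates will be rejected, and the most powerful remaining one adopted, with edgeR on divided counts retained when differences fall within run-to-run scatter.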